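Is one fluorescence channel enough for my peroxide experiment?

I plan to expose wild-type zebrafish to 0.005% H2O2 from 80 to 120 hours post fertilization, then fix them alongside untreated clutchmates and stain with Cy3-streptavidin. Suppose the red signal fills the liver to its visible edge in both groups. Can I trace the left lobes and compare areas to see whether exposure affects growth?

Images like these form when streptavidin attaches to the larva's own biotin, which is concentrated in liver and gut. The bright patch therefore reflects both the amount of tissue and what its cells contain.

That becomes a measurement problem when one group's liver tissue stops staining. Larvae overexpressing UHRF1-EGFP in hepatocytes, for example, can lose the signal by day 7 while their siblings keep it, and those transgenics are traced by EGFP.

In your case, the signal reaches the edge of the organ in exposed and untreated fish alike. That is exactly the condition under which streptavidin alone is appropriate. Even a difference in brightness leaves the area valid as long as the entire border is clear, so breeding a reporter into these fish would add work without improving the answer.

Process the two groups side by side, mount them left side up, and hide the treatment names while you draw. Trace each left lobe in Cy3, leaving out the gut, and compare the areas as you intended.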